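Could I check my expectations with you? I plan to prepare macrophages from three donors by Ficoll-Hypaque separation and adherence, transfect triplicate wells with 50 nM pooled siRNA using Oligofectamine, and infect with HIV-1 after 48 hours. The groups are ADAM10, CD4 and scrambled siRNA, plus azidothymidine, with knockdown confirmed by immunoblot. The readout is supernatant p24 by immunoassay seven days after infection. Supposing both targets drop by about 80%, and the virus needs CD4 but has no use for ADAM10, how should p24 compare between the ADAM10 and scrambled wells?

I start with what the immunoassay sees, which is capsid protein, whether newly made or left over from the inoculum. Leftover virus could make two groups look alike even if neither were productively infected. To hide a real difference, though, it would have to rival a week's production, which is unlikely with a macrophage-tropic strain and a wash after infection. The azidothymidine wells show me that floor directly.

Could p24 fall even though the virus has no use for ADAM10? Transfection can cost cells or induce interferon, and either would lower output. The scrambled wells receive the same lipid and RNA dose, however, so only an effect peculiar to the ADAM10 pool would separate them. Pooling dilutes each sequence's off-target effects, and nothing here suggests selective toxicity. Losing ADAM10 also alters the shedding of surface proteins, but I have no good reason to expect that to shift infection substantially under your premise.

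I therefore expect about the same p24 in the ADAM10 and scrambled wells, a ratio near one within each donor, even if absolute yields differ widely between donors. CD4 knockdown should lower p24 clearly, though not necessarily by 80%, and azidothymidine should bring it close to background.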